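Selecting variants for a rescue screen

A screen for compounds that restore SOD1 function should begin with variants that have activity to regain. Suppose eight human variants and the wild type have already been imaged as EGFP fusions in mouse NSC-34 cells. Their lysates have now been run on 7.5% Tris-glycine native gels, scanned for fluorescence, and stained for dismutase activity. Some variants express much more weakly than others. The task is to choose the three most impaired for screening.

Before ranking the variants, remeasure them as tdTomato fusions. On these gels, SOD1-EGFP migrates too close to endogenous mouse SOD1 for accurate densitometry. The host enzyme is invisible in the fluorescence scan but clears the stain, so the apparent score is (fusion activity + overlapping host activity) / fusion fluorescence. Weakly expressed or poorly active variants should gain most, which could remove the best candidates from the shortlist. The bias is unmeasured, although spillover equal to the fusion's activity would roughly double a score.

Express the tdTomato constructs for about 48 hours, including untransfected cells and an inactive G85R fusion. Run native lysates at a loading where both signals are linear, scan fluorescence, and stain the same gel with NBT/riboflavin. Evidence for the better separation is qualitative, so confirm that neither control clears at the fusion positions, adjusting gel percentage or run length if necessary.

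Divide background-subtracted fusion clearing by matching fluorescence, using the same species throughout, and normalize to wild type on that gel. Select candidates from these values, reporting dimer fractions separately. The EGFP constructs remain useful for imaging and denaturing immunoblots.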